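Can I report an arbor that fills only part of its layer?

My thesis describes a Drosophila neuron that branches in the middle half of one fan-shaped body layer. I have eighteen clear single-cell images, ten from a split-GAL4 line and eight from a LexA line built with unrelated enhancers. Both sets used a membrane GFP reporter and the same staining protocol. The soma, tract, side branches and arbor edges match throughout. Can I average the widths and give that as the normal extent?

Most people would start by dividing arbor width by layer width and averaging over their good images, and for your data that is the right choice.

It can mislead when all the images come from a single driver. A line can apparently cut short the arbors of the cells it labels, so that even bright, repeated examples show an abnormal shape. The evidence for this is slight, and nobody knows how common it is. In that situation, you would examine whether known types were shortened in the line too, and look for your neuron with another driver or in electron microscopy from another genotype.

You already have the same edges in two unrelated drivers, and the soma, tract and side branches establish that they label the same cell. A defect peculiar to one line cannot explain that agreement, so you can go ahead.

1. Mark the limits of the layer in each brain using your neuropil counterstain.
2. Measure the width of the layer and the width of the arbor along the same path, following the layer's curve. Use the same rule for the outermost branch in every image.
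3. Divide arbor width by layer width for each cell, so that large and small brains are comparable.
4. Express the two edges as fractions of the distance across the layer. This records that the arbor is central, which its width alone would not convey.
5. Calculate the mean and spread, treating the animal as the replicate, and plot the individual values with a different symbol for each driver.
6. Write that the description rests on eighteen cells from two independent lines, and give both genotypes.

You can then present the middle half as this neuron's normal territory and use it in any later model. There is no reason to add a third line or simulate a version that spans the layer.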